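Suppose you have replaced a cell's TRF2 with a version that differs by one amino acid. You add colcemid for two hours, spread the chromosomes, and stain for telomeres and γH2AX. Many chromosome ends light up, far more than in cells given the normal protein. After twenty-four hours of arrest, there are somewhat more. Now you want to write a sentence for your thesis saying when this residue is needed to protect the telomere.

You may be tempted to write "in interphase". After all, mitotic deprotection ordinarily needs around four hours of arrest, and you allowed only two. But where did those four hours come from? They describe cells with normal shelterin, and you have just changed shelterin. Your spreads fit two histories: the ends entered mitosis damaged, or they entered intact and lost protection unusually fast.

To separate them, look at untreated interphase nuclei, and do so for every allele you make. First satisfy yourself that removing TRF2 produces telomeric foci there and that restoring it clears them. Then take mutant minus wild-type rescue, once for nuclei and once for each arrest.

If the nuclei show extra foci, some of your metaphase signal may be inherited. If they show none, the two-hour excess indicates accelerated mitotic deprotection, and your first sentence would have named the wrong phase.

Bear in mind that this early onset is inferred from fixed cells. To test for a fleeting defect just before mitosis, score G2 cells and try shorter arrests.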